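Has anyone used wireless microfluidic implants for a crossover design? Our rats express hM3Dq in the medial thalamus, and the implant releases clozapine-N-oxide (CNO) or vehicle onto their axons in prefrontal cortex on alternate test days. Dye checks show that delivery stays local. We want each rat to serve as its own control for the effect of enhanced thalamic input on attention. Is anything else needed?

Most people verify delivery and treat drug days as activation days, but even perfectly targeted terminal hM3Dq can reduce transmission. Rat ventromedial prefrontal inputs to basolateral amygdala may lose about a third in slices. Data are few and labs disagree, so check your synapse.

Co-express channelrhodopsin, prepare cortical slices without thalamic somata, and record light-evoked currents before and during 10 μM CNO, including channelrhodopsin-only controls. Test the percentage change from baseline in both directions. Your crossover counts as an activation experiment only if those currents increase.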